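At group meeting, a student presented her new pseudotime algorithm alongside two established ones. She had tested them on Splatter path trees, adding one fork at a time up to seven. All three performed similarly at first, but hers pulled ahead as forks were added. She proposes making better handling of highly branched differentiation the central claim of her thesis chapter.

Her lead could come from defects in the test data. Extra forks give Splatter more chances to run unconnected segments past each other, creating false shortcuts that some algorithms follow and others resist. She should estimate, per tree, what proportion of nearest-neighbour edges connect branches that never meet, confirming this informal measure on branch-coloured embeddings. She should then compare algorithms only at fork counts where shortcuts are uncommon, and do the same using an independent simulator such as PROSSTT. The claim belongs in her chapter if her lead holds in both.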